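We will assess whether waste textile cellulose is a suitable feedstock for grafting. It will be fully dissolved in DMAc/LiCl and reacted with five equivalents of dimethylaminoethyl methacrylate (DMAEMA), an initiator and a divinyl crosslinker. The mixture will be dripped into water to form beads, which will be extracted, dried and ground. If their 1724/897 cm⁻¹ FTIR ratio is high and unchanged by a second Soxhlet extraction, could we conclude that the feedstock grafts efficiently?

The argument attributes a bulk signal to one population because the sample has been purified. Yet anything that comes through purification with the target and gives the same signal is added to it, and can swamp it. When preparations of virus-like particles are labelled with dye, for example, cellular vesicles isolated with them can carry nearly all the fluorescence.

In your beads, that companion is PDMAEMA microgel. Being crosslinked, it will withstand both extractions, and it has the same ester band as grafted chains. It can lift the ratio by an order of magnitude. A high, steady value could therefore lead you to endorse a feedstock that hardly grafts at all.

Judge the feedstock on an aliquot taken before bead formation, when the particles, typically some 30 µm across, can still be separated. Dilute it to five times its volume with DMAc/LiCl, give it ten minutes at 1,450 × g, and filter through a 10–16 µm sinter. Check that the washed pellet lacks cellulose's 897 cm⁻¹ band. Then precipitate the filtrate, wash and dry the solid, and present its ratio as a relative grafting index, without claiming proof of covalent attachment.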